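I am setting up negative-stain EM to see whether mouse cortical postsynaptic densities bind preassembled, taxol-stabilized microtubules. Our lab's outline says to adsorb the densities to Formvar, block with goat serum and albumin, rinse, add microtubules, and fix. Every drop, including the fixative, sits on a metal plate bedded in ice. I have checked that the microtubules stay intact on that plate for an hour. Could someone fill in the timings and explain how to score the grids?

Your outline will do as written. The version of this assay that needs extra blocking is the one in which an ice-blocked grid goes to 37°C for tubulin polymerization. There the film can hold microtubules and exaggerate binding, so one adds 15 minutes in 10% goat serum with protease inhibitors at 37°C. Your grids stay on the iced plate through fixation, which makes ordinary cold blocking the right choice.

1. Let the densities adsorb for 10–15 minutes.
2. Transfer the grid for 10 minutes to 10% normal goat serum in 20 mM Tris-buffered saline, pH 7.5, containing protease inhibitor cocktail at 1:100.
3. Give it 3 minutes on 5% bovine serum albumin in that saline.
4. Wash with chilled 80 mM PIPES, pH 6.9, 2 mM MgCl₂, and 0.5 mM EGTA.
5. Float it on the chilled microtubule suspension, keeping taxol present. Try a few incubation times within the hour you have tested, and choose one that leaves individual contacts easy to see.
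6. Fix on the plate with 1% glutaraldehyde. Five minutes is usual at room temperature, so allow somewhat longer in the cold and check preservation. Rinse and negatively stain.

Alongside these, process grids with no densities. They show how many microtubules the blocked film retains, which should be few, and whether your tubulin contains mesh-like particles that could be mistaken for densities. Use the sizes of any such particles to set a counting cutoff, starting near 200 nm. Also image densities in the assay buffer alone so that you know their appearance and condition.

For scoring, select random fields and divide the number of densities touching a microtubule by the total number of densities. No block removes all background, so obtain the same fraction for latex beads of comparable size, blocked and incubated in the same way. A reproducibly higher value for the densities is evidence that they associate with stabilized microtubules in the cold.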